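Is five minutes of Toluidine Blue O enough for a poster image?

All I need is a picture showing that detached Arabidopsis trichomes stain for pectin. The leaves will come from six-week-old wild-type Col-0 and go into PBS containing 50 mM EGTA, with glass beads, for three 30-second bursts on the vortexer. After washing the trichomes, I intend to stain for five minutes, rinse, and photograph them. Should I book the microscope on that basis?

Match the staining time to the way the trichomes are released, which your plan already does. The ones to watch are those freed by an hour or more of gentle stirring. To the eye, most of them are still pale at five minutes, so they need about an hour, plus a Ruthenium Red check before anyone infers pectin loss. You are vortexing, and most trichomes prepared that way are pinkish purple after the short stain. Keep your five minutes and book the microscope.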